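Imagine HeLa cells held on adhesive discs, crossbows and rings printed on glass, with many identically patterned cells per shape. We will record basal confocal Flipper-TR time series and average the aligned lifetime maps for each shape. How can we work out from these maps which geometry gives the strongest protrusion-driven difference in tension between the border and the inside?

Write lifetime as baseline + rim + gradient. The rim elevates the outer 1–2 µm even without protrusion, while the protrusion term can span over 10 µm. Border minus inside removes only the baseline, leaving the rim counted as gradient.

Profiles from protruding and retracting edges reveal the shared rim. Actin arrest stops protrusion but retains a rim, so untreated minus arrested approximates the gradient plus any uniform shift, though some rim may survive.

For each shape, therefore, subtract the average map of identically patterned, actin-arrested cells, and compare the remaining long gradients.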